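Two peptides can have exactly the same mass yet differ in a few residues. If a search database contains a wrongly predicted variant, it can outscore the real peptide and take its mass spectrum, so a longer list yields fewer correct identifications. Wherever near-matches contend for one limited resource, the harm depends on how well they compete.

**Worked case**

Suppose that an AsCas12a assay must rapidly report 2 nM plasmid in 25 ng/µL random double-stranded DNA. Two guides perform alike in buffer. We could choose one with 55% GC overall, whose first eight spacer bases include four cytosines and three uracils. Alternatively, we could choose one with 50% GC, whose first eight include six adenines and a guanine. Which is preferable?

The plasmid is likewise surrounded by imitations, which divert a resource it needs. Enzyme molecules take the place of spectra, and sites with a PAM and matching seed take the place of false variants. The resemblance is one of logic, since these decoys cause delay and cannot be deleted from a sample.

Both guides face the same expected number, so a tally would wrongly declare a tie. Empirically, however, purine-rich, low-GC seeds tend to be slowed least, around 1.5-fold, whereas pyrimidine-rich seeds, especially those rich in uracil, can be slowed severalfold. Whole-spacer GC hides this difference.

Prefer the second guide, which exceeds the working threshold of five purines in eight. Confirm the choice by comparing triplicate, blank-subtracted half-times in the random DNA.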